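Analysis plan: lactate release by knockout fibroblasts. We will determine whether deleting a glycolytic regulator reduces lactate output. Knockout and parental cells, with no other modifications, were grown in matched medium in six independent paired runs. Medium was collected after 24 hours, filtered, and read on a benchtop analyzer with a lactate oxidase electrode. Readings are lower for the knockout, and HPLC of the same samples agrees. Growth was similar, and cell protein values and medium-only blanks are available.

The analysis will be a direct comparison of the two genotypes. A sensor that consumes its target calls for separate sensor-free cultures when the cells carry it during growth, because even uninduced expression may shift the genotypes unequally and reverse their difference. Here the oxidase sits in the analyzer and touches only filtered medium after collection. It cannot have influenced the cells, so no further control lines or construct interaction tests are required.

1. We will convert readings to concentrations using lactate standards and subtract the medium-only blank.
2. We will multiply by medium volume and divide by cell protein and collection time, averaging technical repeats.
3. For each run, we will calculate d = ln(knockout output/parental output).
4. We will report exp(mean d), with the 95% interval exp(mean d ± 2.571 × SD/√6), where SD is the standard deviation of d.
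5. We will summarize HPLC values identically as a check on the electrode.

An interval wholly below one will be interpreted as reduced lactate release by the knockout under these conditions.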